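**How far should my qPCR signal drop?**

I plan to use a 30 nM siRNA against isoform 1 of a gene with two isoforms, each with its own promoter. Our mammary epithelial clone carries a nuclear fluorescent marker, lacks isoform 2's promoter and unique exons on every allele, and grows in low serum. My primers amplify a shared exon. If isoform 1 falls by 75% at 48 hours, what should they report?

**Best answer**

You are reading one component through an assay that sums several, which normally makes the answer depend on how the others respond. Cells can adjust relatives of a depleted product, and isoform-specific siRNAs often do nudge sibling transcripts up or down, possibly through compensation. The shift varies with the siRNA and is usually smaller than the target's, so ordinarily you would measure every isoform for each siRNA.

That requires a sibling that can be transcribed, however. Your clone has lost the DNA needed to make isoform 2, so the shared exon reports isoform 1 only.

Expect about 25% of control, or a delay of two cycles after normalisation. Use your existing primers, compare with a non-targeting control in three independent transfections, and calculate 2^(−ΔΔCt) as usual.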